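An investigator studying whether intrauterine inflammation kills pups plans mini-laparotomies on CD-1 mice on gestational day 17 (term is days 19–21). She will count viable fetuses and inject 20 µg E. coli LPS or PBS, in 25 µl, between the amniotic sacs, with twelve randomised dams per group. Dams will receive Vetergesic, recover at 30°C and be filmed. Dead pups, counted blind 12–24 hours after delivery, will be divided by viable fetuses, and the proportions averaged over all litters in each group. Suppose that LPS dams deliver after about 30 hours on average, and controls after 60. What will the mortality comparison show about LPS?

The stated intervals put delivery at about day 18.25 after LPS and day 19.5 after PBS. Surgery, injection, buprenorphine and warming are shared, and viability is established before treatment, so a mortality difference can be attributed to LPS.

The main interpretive concern is that LPS pups might die simply because they are born earlier. Mouse lungs mature rapidly near term, so immaturity could contribute, particularly in the earliest litters. To explain the whole difference, however, birth less than a day before the normal term range would have to kill a large share of otherwise healthy pups, at an age when many can survive. Meanwhile, 20 µg of intrauterine LPS is a substantial challenge, capable of injuring the placenta and killing fetuses before delivery. Prematurity alone is therefore unlikely to account for the excess. It is also a consequence of the randomised treatment, so deaths by that route still count towards whether inflammation kills pups. Averaging over all litters correctly estimates that total effect.

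Dams may also eat dead pups before the count. This would probably undercount deaths more in the LPS group, but would have to remove most of the excess carcasses to erase a large effect. The films and a comparison of surviving pups with the original fetal count would expose such losses.

The comparison should show a markedly higher proportion of dead pups after LPS, supporting the conclusion that LPS-induced intrauterine inflammation increases perinatal mortality. Inflammatory injury probably contributes beyond early birth, although the pooled figure does not apportion deaths between those routes. The planned comparison answers the investigator's question as it stands.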